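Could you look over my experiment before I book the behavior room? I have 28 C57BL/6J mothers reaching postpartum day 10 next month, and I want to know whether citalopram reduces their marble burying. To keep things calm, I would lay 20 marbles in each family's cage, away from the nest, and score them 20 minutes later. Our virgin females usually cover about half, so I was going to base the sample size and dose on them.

Take the pups out of the test. With her litter present, a dam buries about one marble in 20, so even an effective drug would look inactive. Moving the whole family to a fresh cage will not help.

Equalize litters to six. On day 10, put each dam alone on 5 cm of sawdust, with her pups kept warm in another room, out of earshot. Wait 30 minutes, add the marbles, and count those at least two-thirds covered after 20 minutes. Keep separation time identical.

Pilot untreated dams with and without pups first. The gap approximates the largest decrease available. Choose an expected difference within it, and use 16 × (SD / difference)² dams per group for 80% power.

Choose the dose in mothers too. Five days of intraperitoneal citalopram at 5 mg/kg/day, ending 30 minutes before testing, can nearly abolish burying in separated dams while leaving virgins unaffected. The evidence is limited, so confirm this in your colony. Check rotarod and activity against vehicle dams, and report burying during pup separation.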